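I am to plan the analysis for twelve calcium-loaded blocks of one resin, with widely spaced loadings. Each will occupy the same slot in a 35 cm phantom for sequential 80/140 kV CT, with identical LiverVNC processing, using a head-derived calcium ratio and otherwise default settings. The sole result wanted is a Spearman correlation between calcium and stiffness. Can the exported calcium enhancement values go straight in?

This borrows one substance's calibration for another, which builds in the wrong properties. A fluorescent redox sensor fused to an enzyme likewise gives offset potentials when assigned the unfused sensor's midpoint.

LiverVNC corrects for size as if calcium were iodine. The ratio can rise with size sequentially and fall with a split filter, so absolute work needs that trend measured. At this diameter, sequential results run about a fifth low, and split-filter results can saturate either way.

But my scans are sequential, with one geometry throughout. The shortfall compresses the concentrations without reordering them, and Spearman uses only order. I'll keep the defaults, rank the exported values and correlate them with stiffness.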